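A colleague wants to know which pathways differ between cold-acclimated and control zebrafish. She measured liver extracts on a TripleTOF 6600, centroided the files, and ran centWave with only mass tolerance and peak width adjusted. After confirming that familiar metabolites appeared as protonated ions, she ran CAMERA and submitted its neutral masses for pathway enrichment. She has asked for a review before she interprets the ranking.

Electrospray turns one metabolite into several ions, often a strong [M+H]+ with weaker adducts and fragments. CAMERA deduces a mass from their spacing, so it needs at least two. On centroided TripleTOF data, centWave's default prefilter, which demands three scans of at least 100, can erase most weak partners while sparing the protonated ions she checked. Her enrichment input may therefore favor abundant compounds, and the ranking should wait.

She should list raw-spectrum companions for known liver metabolites, including faint ones and early eluters. She should then repick with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, raising thresholds only while those companions remain. Reducing `snthresh` alone restores nothing already discarded.

Next she should apply `groupFWHM` and see whether adding `groupCorr` separates true partners, relaxing the cutoff if so. Counting correct masses under the old and new settings will show what was lost. Unannotated features should stay as provisional [M+H]+ candidates. Better recovery does not establish a low false discovery rate, so assignments driving the repeated enrichment still need verification.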